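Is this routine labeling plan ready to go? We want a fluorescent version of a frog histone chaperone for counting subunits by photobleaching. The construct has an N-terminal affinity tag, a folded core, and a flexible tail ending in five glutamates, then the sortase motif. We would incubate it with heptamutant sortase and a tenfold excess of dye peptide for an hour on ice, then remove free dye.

Your plan assumes that a motif on a loose tether reacts promptly whatever precedes it. Yet the side chains bordering a recognition site can alter how well an enzyme engages it. Yours are glutamates, and I suspect that a short, cold reaction would leave many subunits dark, making you undercount them.

Revise the junction first. Acidic runs directly before the motif can make ligation sluggish even on flexible tails, though the evidence is thin and the mechanism uncertain. Insert one glycine, or ten glycine-serine residues if speed matters more than native sequence. At room temperature with a 200-fold excess of triglycine, these can give over 90% conversion in four hours and completion in 30 minutes, respectively. Your dye may be slower, so pilot it at tenfold excess and room temperature, measuring intact mass half-hourly for four hours.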